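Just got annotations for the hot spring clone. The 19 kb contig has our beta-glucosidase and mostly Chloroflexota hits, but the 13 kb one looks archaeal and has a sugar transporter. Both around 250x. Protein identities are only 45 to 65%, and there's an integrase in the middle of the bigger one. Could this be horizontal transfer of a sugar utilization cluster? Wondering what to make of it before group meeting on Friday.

Possibly, but I'd first suspect two unrelated DNA fragments or unreliable taxonomy. One fosmid can carry two inserts separated by vector copies, which assembly collapses and trimming hides. Your 32 kb would package with either one backbone or two. Identities of 45 to 65% are normal for hot springs but make best hits weak evidence of origin, and the integrase doesn't show that the sugar genes moved.

Before Friday, check all four contig ends in reads that still contain vector. Two vector junctions suggest one insert with a gap, which outward PCR should bridge. Four suggest separate inserts or mixed clones, so restreak and, if both persist, use long reads spanning each backbone. Similar contig coverage fits either case, but vector near 500x would hint at two backbones.

Then compare GC content and tetranucleotide composition, and build trees for the glucosidase, transporter and a few neighbors. Well-supported archaeal ancestry within one bacterial insert would favor transfer, although a cloning chimera needs excluding.

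For now, present it as a Chloroflexota-like glucosidase contig with unconfirmed linkage to an archaeal-like transporter.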